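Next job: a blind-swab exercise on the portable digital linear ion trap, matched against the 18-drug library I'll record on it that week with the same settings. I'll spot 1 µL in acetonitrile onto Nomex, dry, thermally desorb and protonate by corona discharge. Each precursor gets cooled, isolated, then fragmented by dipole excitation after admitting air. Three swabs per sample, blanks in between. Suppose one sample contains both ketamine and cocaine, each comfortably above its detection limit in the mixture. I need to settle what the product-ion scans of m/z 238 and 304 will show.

Corona ionization will give protonated ketamine at m/z 238 and protonated cocaine at m/z 304. The two could compete for charge, but both are comfortably detectable in the mixture itself, so any suppression is already allowed for. It would alter the precursor abundances without changing how each ion fragments.

Could one drug contaminate the other's product spectrum? The precursors are 66 units apart, far more than an ordinary isolation window, and isolation comes before excitation. Each scan therefore starts with the other drug's ions ejected. Air serves as the collision gas, and the library will be recorded with the same gas and settings, so relative intensities and the trap's low-mass cutoff will be comparable.

Protonated ketamine loses water to give m/z 220 and methylamine to give m/z 207. Further loss of carbon monoxide from 207 gives m/z 179, and stronger excitation produces the chlorobenzyl ion at m/z 125. Protonated cocaine mainly loses benzoic acid, 122 units, to give m/z 182. Weaker ions at m/z 150, 105 or 82 may appear, depending on excitation and cutoff.

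The m/z 238 scan should therefore show the ketamine pattern, chiefly 220 and 207 with some 179 and 125, and the m/z 304 scan should be dominated by cocaine's 182. Each should match its own library entry across the three swabs, identifying both drugs in the sample.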